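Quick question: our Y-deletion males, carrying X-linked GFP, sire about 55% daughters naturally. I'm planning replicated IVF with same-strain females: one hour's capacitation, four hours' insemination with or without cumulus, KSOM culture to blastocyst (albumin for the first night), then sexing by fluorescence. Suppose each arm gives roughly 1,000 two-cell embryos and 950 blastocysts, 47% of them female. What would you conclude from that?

A sperm in this experiment capacitates in medium and is placed beside the eggs, bypassing the uterus, uterotubal junction and oviduct. The resulting embryo then spends several days in KSOM, where one sex might fare worse. However, only 50 of 1,000 two-cell embryos are lost. There are about 447 female blastocysts, so even if every lost embryo were female, the starting proportion would be just under 50%. Culture losses cannot conceal a 55% share, and strong sex selection before first cleavage is unlikely because major embryonic transcription has yet to begin.

A female embryo must also be fluorescent when scored. Her paternal X undergoes imprinted inactivation, but GFP made earlier persists and that X reactivates in the inner cell mass. About one female in seven would have to be missed to turn 55% into 47%, which is unlikely with a reporter that gives clear blastocyst fluorescence.

Each arm has a rough 95% interval of 44–50%, so the natural female excess is absent under these IVF conditions, with or without cumulus. This argues against an excess of X-bearing sperm or an inherent advantage in penetrating the cumulus or zona. The skew depends on something that the experiment bypasses, most plausibly better transport of X-bearing sperm through the female tract. Since blastocysts are being compared with pups, sexing blastocysts from natural matings would separate that from later loss of males. The slight dip below 50% is too small to establish a reversed fertilization advantage.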